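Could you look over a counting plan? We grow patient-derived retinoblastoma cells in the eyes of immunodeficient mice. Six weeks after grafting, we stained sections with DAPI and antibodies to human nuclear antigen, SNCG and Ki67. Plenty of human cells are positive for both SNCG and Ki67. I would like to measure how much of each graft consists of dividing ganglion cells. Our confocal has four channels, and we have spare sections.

Your graft is human retinoblastoma, yet none of your channels identifies cone precursors. These tumor cells can express SNCG while cycling, and human nuclear antigen establishes only their species. Another ganglion marker might label them too.

Restain with DAPI, Ki67, SNCG and a cone marker on one section, since adjacent sections cannot classify individual cells. Try RXRγ, moving to CRX or OTX2 if it labels ganglion cells in control retina, and verify that your choice stains the graft.

Using z-stacks, assign each SNCG signal to its nucleus. Report cells with both SNCG and the cone marker, divided by all SNCG cells, as contamination. The cone-negative remainder are candidate neurons, and their cycling fraction is Ki67-positive candidates over all candidates. Give numbers per graft as well. Because candidates may include host neurons or progenitors, follow up with panels containing human nuclear antigen or VSX2, keeping the cone marker.

This approach has not been benchmarked, so measure the overlap in each graft line. Do not extend the explanation to tumors arising from mouse retina, where interneurons themselves can proliferate.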